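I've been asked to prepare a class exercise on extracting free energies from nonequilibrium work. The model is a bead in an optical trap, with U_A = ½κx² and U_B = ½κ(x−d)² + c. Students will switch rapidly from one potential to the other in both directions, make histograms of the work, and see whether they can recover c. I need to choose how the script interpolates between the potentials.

Would enveloping distribution sampling with negative smoothness help? It cuts dissipation when a fast switch has to open a solute cavity in water, and in some toy models with abrupt transitions. But my two wells are harmonic and share the same κ, and it brings no advantage in that case.

With U = (1−λ)U_A + λU_B, the well keeps its shape while its minimum slides steadily to λd. The forward and sign-reversed backward work distributions will cross at c. I'll write the script with plain linear coupling.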